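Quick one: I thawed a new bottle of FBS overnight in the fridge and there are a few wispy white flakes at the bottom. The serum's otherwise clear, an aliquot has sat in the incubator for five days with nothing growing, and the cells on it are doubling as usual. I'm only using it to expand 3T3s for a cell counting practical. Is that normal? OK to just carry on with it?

Yes, that's normal, and you can carry on using it. Wispy white flakes in thawed FBS are usually fibrin, sometimes with a little lipoprotein, that has come out of solution during freezing and thawing. They don't harm the cells, and clear serum, a clean five-day incubation and normal doubling give you no reason to suspect contamination.

The only nuisance is that students might mistake the odd flake for a cell clump in the counting chamber. Let the flakes settle and pipette from above them, or spin the serum in sterile tubes at about 400 g for five minutes and use the supernatant. Rinsing the monolayer with PBS before trypsinizing will remove most of what's left. Don't bother filtering neat serum, as it tends to clog the membrane.

If you won't finish the bottle within about a month, swirl it gently and freeze the rest in 50 mL tubes at minus 20°C, leaving room for expansion. A few more flakes may appear when you thaw those, which is fine too.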